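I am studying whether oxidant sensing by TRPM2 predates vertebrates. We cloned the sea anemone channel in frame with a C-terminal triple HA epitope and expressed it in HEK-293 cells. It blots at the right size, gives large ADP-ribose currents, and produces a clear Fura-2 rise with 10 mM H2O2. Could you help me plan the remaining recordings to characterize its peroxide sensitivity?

Normally you would run a peroxide concentration series next, but here that could characterize a property created by the tag. Wild-type anemone TRPM2 lacks this response, and triple HA confers one while sparing ADP-ribose currents. The tag probably disturbs the neighboring NUDT9H domain, which appears to degrade ADP-ribose in this species. Human TRPM2 needs that domain for gating, so the same tag almost erases its peroxide response and sharply lowers its currents despite surface delivery.

1. Mutate the codon directly after the first HA repeat to a stop, and verify it by sequencing. This largely repairs the human channel and reduces the anemone channel's artificial response.
2. Transfect the triple-HA, single-HA and untagged versions in parallel, with a mock control.
3. Image all four groups during addition of 10 mM H2O2.
4. Record with 0.2 and 0.6 mM ADP-ribose at identical pipette calcium, and divide peak current by capacitance.

Base your evolutionary conclusion on the untagged channel, because even one copy may leave some peroxide sensitivity.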